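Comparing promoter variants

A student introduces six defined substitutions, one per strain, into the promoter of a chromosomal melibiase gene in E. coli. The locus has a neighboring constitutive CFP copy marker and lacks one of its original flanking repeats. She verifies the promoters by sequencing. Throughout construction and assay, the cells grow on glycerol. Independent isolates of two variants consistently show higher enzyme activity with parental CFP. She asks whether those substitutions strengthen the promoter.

An unchanged marker can mislead when cells have been selected for higher expression, because selection enriches rare duplications that contain the useful gene and omit the marker. These strains grew on glycerol, where extra melibiase offers no advantage, so nothing enriched such duplications. The ordinary comparison is therefore appropriate. Subtract the assay blank, normalize activity to cell density, and divide by the parental value, using the independent isolates to estimate uncertainty. The student can attribute the reproducible increases to the substitutions she introduced without a separate dosage assay.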